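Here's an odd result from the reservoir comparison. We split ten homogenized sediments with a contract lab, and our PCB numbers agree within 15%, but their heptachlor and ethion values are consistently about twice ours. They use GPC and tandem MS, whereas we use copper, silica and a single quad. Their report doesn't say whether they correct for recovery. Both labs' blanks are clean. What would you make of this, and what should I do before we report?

First check which copper you use. If it's fine powder, my best bet is that it's destroying some of the heptachlor and ethion while leaving PCBs intact, a risk GPC avoids. Coarse, well-rinsed granules usually spare most of both, probably because they have less surface area, so they're unlikely to explain a twofold gap. The PCB agreement argues against a general extraction or dilution error.

With granules, I'd suspect recovery correction first, since isotope dilution at their end would compensate for losses that remain in your numbers. Your silica could also be retaining ethion, which needs a more polar eluent than PCBs, although that wouldn't readily explain heptachlor. Calibration comes last, because a bad stock at either lab, or matrix enhancement at theirs, could give a steady ratio. Single quad interferences would usually make your results higher.

Ask them today about recovery correction, matrix spike recoveries and whether they calibrate in matrix. Meanwhile, run duplicate solvent spikes through copper only, silica only and both, alongside an untreated control, using your normal contact time. Collect an extra, more polar silica fraction to catch retained ethion. Also spike portions of one sediment extract before and after cleanup, with an unspiked portion for subtraction, since sulfur and matrix can change the losses. Recovery near 50% through cleanup would account for the gap.

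If copper is responsible, replace powder with acid-activated, well-rinsed 10 to 40 mesh granules, refrigerating overnight, and repeat the extract spike. If you already use granules, check for residual acid. Otherwise use less, try 10 to 15 minutes of contact, and remove the extract promptly. Always check that the sulfur has gone. If silica is responsible, strengthen the eluent. Should losses persist, send the pesticide fraction for GPC. Be wary of switching to TBA sulfite, which can also degrade organophosphates. If cleanup recoveries are good, swap standards and final extracts with the other lab to separate calibration from extraction.

You can report the PCBs now, but hold these two pesticides and any others lacking good matrix spike recoveries, as PCB surrogates won't reveal this loss. Re-extract retained sediment once the method is fixed. If the deadline comes first, flag your values as estimated and possibly biased low, and don't apply a factor of two.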